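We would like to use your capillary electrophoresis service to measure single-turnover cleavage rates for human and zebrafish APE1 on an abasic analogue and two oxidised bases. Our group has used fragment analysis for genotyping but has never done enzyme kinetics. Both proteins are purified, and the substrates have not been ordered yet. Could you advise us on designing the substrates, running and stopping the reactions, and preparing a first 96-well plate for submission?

Start with HPLC-purified 30-mers of identical sequence, with 5′ FAM and a central lesion, annealed to 1.5-fold excess complement. Also order the labelled expected product, because short fragments size anomalously.

Mix 20 nM duplex with 200 nM enzyme at one temperature, say 25 °C, and double the enzyme to confirm saturation. Use pH 7.5 and 5 mM magnesium for the abasic analogue, which reacts in milliseconds and needs quench-flow. For oxidised bases, try pH 6.9 and 0.1 to 0.5 mM magnesium, sampling from 15 seconds to two hours.

Stop in an equal volume of formamide with 50 mM EDTA, then dilute to about 0.5 nM in deionised formamide containing LIZ 120 standard.

Six 12-point time courses leave 24 wells for no-enzyme controls, product standards and dilutions to check signal saturation. Include a plate map, and fit fractional product peak areas to an exponential.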